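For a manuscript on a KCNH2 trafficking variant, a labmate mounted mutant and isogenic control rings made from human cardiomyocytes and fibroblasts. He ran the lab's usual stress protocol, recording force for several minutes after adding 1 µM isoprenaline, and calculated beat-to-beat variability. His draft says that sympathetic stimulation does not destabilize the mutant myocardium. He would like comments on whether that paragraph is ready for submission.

Restrict the claim to the muscle's beta-adrenergic response, and test sympathetic triggering with innervated rings. His preparation lacks a cell type in which the variant may act. KCNH2-mutant sympathetic neurons can be hyperexcitable and upset the rhythm of the very tissue that isoprenaline makes more even.

He should join day-40 mutant sympathetic organoids to four-week rings and coculture them for six weeks. Alongside all-mutant and all-control tissues, healthy muscle bearing mutant neurons will show whether the nerves suffice.

After a baseline recording, he should apply 30 µM nicotine in the presence of 100 nM atropine, since the organoids include cholinergic cells. The interval standard deviation should come from the opening 30 seconds, as his longer window could dilute a transient burst. He should look for extra beats in the raw traces and expose his neuron-free rings to nicotine to exclude direct effects.

Coupled controls should speed up, though around a third may fail to respond and must be reported. Persistence under propranolol would not rule out nerves. Support for this approach is still narrow, so his variant may behave differently.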